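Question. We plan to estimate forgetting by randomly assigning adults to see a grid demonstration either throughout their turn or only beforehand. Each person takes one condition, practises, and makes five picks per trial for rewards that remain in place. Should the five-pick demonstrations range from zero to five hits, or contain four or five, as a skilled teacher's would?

Model answer. Carry-over between conditions is the obvious worry, but each person experiences only one.

What matters more is that the estimate will merge people who may react differently. Unchanged contributors water down a strong response, making it seem slight and widespread. A combined plant disease score does this when a resistance gene relieves yellowing but curling persists, and the cure is to score the symptoms separately.

Here the components are people with different strategies. Hiding can lead a minority of adults, for unknown reasons, to reproduce a demonstration exactly, misses included, despite practice and good comprehension. Their losses inflate apparent forgetting, and near-perfect demonstrations offer few chances to distinguish them from sensible choosers.

Choose the full range, balanced across conditions, because poor demonstrations reveal copying best. Exclude five-hit trials when classifying, and label anyone who repeats the whole set on at least half the others a copier. Report their prevalence and the gap with and without them before attributing it to memory.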